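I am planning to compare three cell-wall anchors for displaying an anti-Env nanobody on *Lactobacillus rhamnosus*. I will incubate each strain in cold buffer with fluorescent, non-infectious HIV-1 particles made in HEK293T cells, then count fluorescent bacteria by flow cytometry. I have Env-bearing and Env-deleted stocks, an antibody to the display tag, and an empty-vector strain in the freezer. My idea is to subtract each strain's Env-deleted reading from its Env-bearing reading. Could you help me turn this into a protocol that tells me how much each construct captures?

Thaw the empty-vector strain, because its reading with Env-bearing particles is the background you need. In this system, Env-deleted particles label about three times as many empty-vector cells as Env-bearing particles do, and they stick about equally to display cells. Your planned subtraction would hide roughly half the capture.

1. Match the two particle stocks by p24 capsid content.
2. Prepare PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) for samples and controls alike. This sugar cuts Env-deleted sticking about four- to sixfold while preserving Env-bearing binding to display cells. The likeliest explanation is that it occupies mannose-binding lectins on the bacteria. Omit it if your nanobody recognizes mannose.
3. Pair each of your four strains with each particle type, giving eight conditions. Use 3 × 10⁷ bacteria per tube and 2.5–20 µL of particles, keeping the p24 input equal across the tubes you compare.
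4. On the first run, duplicate the set without sugar, since your isolate could behave differently. Keep the sugar if it lowers Env-deleted sticking and preserves Env-bearing binding to display cells.
5. Incubate for 4–5 hours at 4 °C, wash, fix and record the percentage of fluorescent bacteria.
6. Stain the display tag separately for each anchor. Fewer than half the cells may carry the nanobody, and you will want to know whether a weak construct simply displays poorly.
7. Calculate capture as the display strain's percentage minus the empty-vector percentage, both with Env-bearing particles.

The last step matters most, even with sugar present. The sugar does not lower Env-bearing binding to empty-vector cells or improve separation from that control. It pushes the Env-deleted reading below that background, so your original subtraction would now inflate capture.

Use the Env-deleted tubes to ask whether binding requires Env, and compare the anchors by the difference in step 7.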